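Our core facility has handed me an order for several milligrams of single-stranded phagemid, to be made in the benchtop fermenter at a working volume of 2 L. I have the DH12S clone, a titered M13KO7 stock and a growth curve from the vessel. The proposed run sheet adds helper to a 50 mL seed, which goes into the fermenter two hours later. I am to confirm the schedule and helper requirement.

A quick sign-off would credit this run with two liters of producing cells, when only 50 mL had been infected. For this host and helper, output follows the initially infected population. I could get a dense vessel with no detectable ssDNA after that fortyfold dilution. Production may fade as cells divide, though that explanation is unproven.

I will therefore keep the seed uninfected and let the whole 2 L reach OD600 0.6. Dosing the vessel at 0.05–0.1 would cut the harvest several-fold. At three pfu per cell, I need 3 × 0.6 × 8 × 10⁸ × 2,000, or about 3 × 10¹² pfu. Once nearly every cell is infected, further helper is wasted. After 30 minutes with agitation paused and 90 with mixing and aeration, I will add kanamycin to 75 µg/mL and run overnight without adding medium.

Not every lab sees this effect. Before booking the vessel, I will try both schedules in small cultures and compare particle DNA from equal volumes on a gel.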